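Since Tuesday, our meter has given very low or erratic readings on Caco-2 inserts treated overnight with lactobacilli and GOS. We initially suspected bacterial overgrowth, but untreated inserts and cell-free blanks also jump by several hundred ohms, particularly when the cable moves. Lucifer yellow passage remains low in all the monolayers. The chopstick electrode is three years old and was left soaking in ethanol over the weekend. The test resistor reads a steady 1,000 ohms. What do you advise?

Replace the electrode, as it most likely has a broken conductor in the cable or plug. Jumping blanks that respond to cable movement point to a bad connection, and the steady test resistor largely clears the meter. Low Lucifer yellow passage indicates that your monolayers are intact.

To confirm, clamp the electrode in medium and flex the cable near each end, then repeat with a borrowed electrode. If that one also jumps, or the resistor reading changes when you wiggle its plug, the meter socket needs cleaning or repair.

The weekend in ethanol may also have damaged the tips or their seals. If readings still drift with the cable motionless, rinse the electrode, soak it in 0.15 M KCl for several hours and clean the tips as the manual directs. That may restore the surfaces, but it won't mend a wire. Blanks should repeat within about 10 ohms before you trust it.

Discard the TEER values collected since Tuesday, keep the Lucifer yellow results, and use flux as your readout until the replacement arrives. Take fresh blanks and baselines with the new electrode, since absolute values can differ. In future, limit disinfection to 10 to 15 minutes in 70% ethanol, rinse and store it dry, and measure bacteria-free inserts first to avoid carryover.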